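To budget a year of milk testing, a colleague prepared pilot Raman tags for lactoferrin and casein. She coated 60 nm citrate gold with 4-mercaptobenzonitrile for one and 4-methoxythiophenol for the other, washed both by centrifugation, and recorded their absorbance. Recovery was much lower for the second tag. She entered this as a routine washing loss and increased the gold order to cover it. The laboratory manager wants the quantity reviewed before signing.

The order should be recalculated after changing the methoxy reporter, because that loss is probably avoidable aggregation. Thiols replace the citrate whose charge separates the particles. Electron-withdrawing substituents limit the drop in charge, whereas donors such as methoxy, hydroxy and amino let the gold clump despite being polar. Buying extra colloid would pay for the same failure all year.

She should shortlist by Hammett σp first and by spectrum second. Methoxy, at −0.27, lies beyond the rough stability limit of −0.2. Nitro, at 0.78, is the best replacement, and its 1336 cm⁻¹ band is far from the 2225 cm⁻¹ band of her cyano tag (σp 0.66).

Because that limit comes from a narrow range of conditions, she should repeat the pilot with about 4 µM reporter in 2 mM borate, pH 8.5, alongside uncoated gold. After spinning and resuspension, both tags should be red, free of black sediment, and close to the uncoated sample in zeta potential and absorbance near 539 nm. She can then divide the year's tag requirement by the new fractional recovery to size the order.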